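A nonenveloped virus held in poly(lysine)/poly(glutamate) coacervates, treated with salt and sucrose for release, and injected with alum raises less IgG in mice than the same nominal dose of free virus. This happens even without heating, so judging a formulation by recovered infectivity can hide a weaker antibody response. Expect a deficit large enough to detect by ELISA, without assuming a particular fold change, and measure antibodies before optimizing storage.

This is not a like-for-like comparison, because the treated material also carries salt, sucrose, polypeptides and undissolved droplets. The polypeptides may mask epitopes or compete for alum. Alternatively, the salt and sucrose may impair the alum, or the droplets may reduce the available antigen.

Infectivity also misleads in the other direction: heated free virus with no measurable infectivity still raises IgG, though less than unheated virus.

1. Inspect the treated material by microscopy at injection concentration. A release solution of 0.5 M NaCl and 1 M sucrose gives about the same infectious titer as 2 M NaCl, yet leaves some coacervate intact.

2. Immunize with unheated coacervate-derived antigen, free antigen in buffer, and free antigen in release solution. Match antigen and alum doses, and include a polypeptide-only control.

3. Measure IgG against native antigen across serum dilutions. Report the ratio of geometric mean titers, coacervate over each free-antigen control, with confidence intervals.

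4. If you find a deficit, mix equal antigen with alum in buffer, release solution, and release solution plus polypeptides. Pellet the alum and calculate the adsorbed fraction as 1 − (supernatant antigen / total antigen), using alum-free blanks because droplets also sediment.

5. If release solution alone lowers adsorption or IgG, first try diluting or exchanging it, checking that droplets do not re-form as the salt falls. Otherwise, first try removing the polypeptides before adding alum, measuring any antigen loss. Shorter or charge-patterned polypeptides may also ease release, though shortening can cost heat stability. Confirm any remedy by antibody response.

The deficit is known for porcine parvovirus in coacervates of 400-residue polypeptides, partly dissolved and injected intramuscularly with aluminum hydroxide into BALB/c mice. It concerns binding IgG and does not establish weaker neutralization or protection. Check before relying on either a deficit or a preserved response with other viruses, polymers, adjuvants or fully dissolved coacervates. Infectious titer remains the right measure of whether virus stays infectious during storage.

By default, run the unheated immunization first, include free antigen in the same release solution, and choose the formulation by its antibody response.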